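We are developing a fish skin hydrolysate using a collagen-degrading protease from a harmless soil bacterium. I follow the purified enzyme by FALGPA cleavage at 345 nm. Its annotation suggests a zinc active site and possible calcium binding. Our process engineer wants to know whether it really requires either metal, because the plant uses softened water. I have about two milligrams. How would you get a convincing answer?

First find a chelator from which your enzyme can recover, by piloting EDTA and 1,10-phenanthroline side by side. Simply choosing the zinc chelator can mislead. Many zinc proteases recover from it, but the collagenase T peptidase domain stays impaired whether given zinc, calcium or both. After EDTA, that domain revives when both metals are supplied. Reports across labs are mixed, so let your own pilot decide.

Incubate separate aliquots overnight at 4 °C with 10 mM of either chelator or with buffer. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, if your enzyme tolerates it, and retitrate zinc otherwise. Offer each sample no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C, then assay in matching buffers.

Calculate recovery as the treated rate divided by the rate of buffer-treated enzyme given both metals, and keep the chelator that recovers best. Considerable activity may survive stripping, so a reproducible rise of a few fold counts. Confirm on fish skin before advising your engineer.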